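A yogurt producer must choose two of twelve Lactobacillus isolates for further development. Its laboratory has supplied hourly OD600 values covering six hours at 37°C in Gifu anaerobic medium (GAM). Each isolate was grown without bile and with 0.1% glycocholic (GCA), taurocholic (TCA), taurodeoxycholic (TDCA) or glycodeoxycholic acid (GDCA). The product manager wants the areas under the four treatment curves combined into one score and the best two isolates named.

Each value comes from withdrawing some culture and measuring its cloudiness, so every score depends on the cultures having stayed fluid.

**1. Which data should be questioned before scoring?**

The GDCA curves are doubtful, since GAM with 0.1% GDCA can solidify during incubation. Thickening introduces errors of unknown size and direction, which could change the winners. The GCA, TCA and TDCA curves can be retained, because sharing a core with GDCA does not make TDCA unusable.

**2. What should the laboratory do about it?**

It should exclude readings from thickened cultures and, unless fluidity was confirmed, rerun all isolates at 0.05% GDCA with fresh controls. Support for the effect is slim, so a six-hour pilot should come first, with sterile and inoculated tubes tilted and pipetted hourly. Any thickening calls for a further reduction.

**3. How should the isolates then be chosen?**

Calculate 100 × treated OD600 / control OD600 from blank-corrected readings, integrate over time, and average the four areas. The two highest scores indicate the best relative growth at the stated doses. Claims about survival also require colony counts.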